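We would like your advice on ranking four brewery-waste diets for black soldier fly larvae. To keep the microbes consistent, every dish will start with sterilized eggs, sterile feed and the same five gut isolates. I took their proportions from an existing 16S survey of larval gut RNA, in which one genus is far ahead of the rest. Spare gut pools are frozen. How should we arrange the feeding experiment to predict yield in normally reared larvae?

Bacterial cells carry very different amounts of rRNA depending on taxon and growth state, so RNA read shares are not cell shares. Your front-runner may be inflated, or may not rank first in DNA at all. Oversupplying it could depress survival below that of germ-free larvae, and your ranking might then reflect which diet best offsets a harmful inoculum.

Rebuild the recipe before comparing feeds. Bead-beat the spare pools, extract DNA and sequence V3–V4. Recheck that your isolates cover the main genera, then calculate share = member's mean abundance / summed means of chosen members. Include more members if the top share greatly exceeds its surveyed range. Combine separately grown strains, at equal viable density in nutrient-free buffer, in those volume fractions. Base the dose on plate counts from ordinary rearing substrate.

DNA has biases too, and the sparse evidence is inconsistent across laboratories. Test the mixture on your standard feed against natural-community and germ-free controls. Once survival and weight resemble the natural group's, randomize replicate dishes across the four diets.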